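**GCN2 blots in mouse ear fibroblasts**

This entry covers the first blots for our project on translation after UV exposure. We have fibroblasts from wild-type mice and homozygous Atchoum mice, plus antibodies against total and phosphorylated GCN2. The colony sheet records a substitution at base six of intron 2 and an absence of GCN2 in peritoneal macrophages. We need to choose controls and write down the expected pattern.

Bands arise whenever splicing yields a translatable message encoding the epitope. Atchoum spares every coding exon, and its embryonic fibroblasts contain GCN2 with or without UV, despite the macrophage description.

1. Expect a possibly fainter band in both mutant lanes, because the weakened donor may still work.
2. Map the epitope, since skipped products may retain it. At 0.11 kDa per codon, small losses from 190 kDa may be invisible.
3. Above all, run wild-type, Atchoum and validated exon 12 deletion ear fibroblasts together. Existing evidence is unquantified, so our cells need testing.
4. Include untreated and activated dishes (50 mJ/cm² UV, 30 minutes of recovery). Lyse directly in denaturing buffer to preserve phosphorylation.
5. Probe total and phosphorylated GCN2 on parallel membranes. Unphosphorylated protein would otherwise be missed, and peroxide quenching leaves potentially obstructing antibody behind.
6. Read a band missing only from the deletion as residual GCN2. One shared by all three suggests cross-reactivity.
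7. Divide the loading-normalized mutant signal by the wild type's to estimate what remains. If protein persists, use the deletion as your null, because that protein might function.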